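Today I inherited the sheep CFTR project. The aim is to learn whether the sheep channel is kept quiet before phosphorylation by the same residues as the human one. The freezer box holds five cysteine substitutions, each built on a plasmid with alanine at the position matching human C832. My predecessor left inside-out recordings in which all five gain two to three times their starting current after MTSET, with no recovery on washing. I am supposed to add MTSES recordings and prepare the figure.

Only one native cysteine was removed, so these five similar responses could all belong to the starting construct. Human C832A gains two- to threefold from cytoplasmic MTSET unaided, before or after PKA, while responsive regulatory sites gain more like ten- to twentyfold before PKA. Surviving a wash cannot tell me which thiol reacted.

I can't assume those sizes hold in sheep, especially as labs disagree even about the human channel. My first job is therefore to test each reagent on the sheep parent in separate patches.

For the comparison, parent and mutants will get at least three minutes in 1 mM ATP, MTSET from 50 µM upward until the effect saturates, a wash containing ATP, and 75 nM PKA. After subtracting leak, I'll divide the modified current by the initial current for the fold increase, and by the final current for the activated fraction. A site counts only if its fold increase significantly beats the parent's.

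The MTSES series can wait. At 50 µM it irreversibly suppresses human C832A. If sheep behaves likewise, I'll try glutamate substitutions and validate those separately.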